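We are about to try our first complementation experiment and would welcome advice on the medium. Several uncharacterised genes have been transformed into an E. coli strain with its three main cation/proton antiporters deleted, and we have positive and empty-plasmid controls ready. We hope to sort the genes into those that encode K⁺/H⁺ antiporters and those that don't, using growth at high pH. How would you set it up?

Most people would add 87 mM KCl and increase the pH until the empty plasmid fails. Unfortunately, that potassium protects the host at 8.0, pushing you towards 8.5, where real antiporters may no longer rescue it.

Rely instead on the potassium already in 10 g tryptone and 5 g yeast extract per litre. Add only 100 mM HEPES–Tris at pH 8.0, and score growth after 24 hours at 37 °C. Support for this setup is still slim, so make sure your controls give opposite answers, and give negative genes a second try with KCl.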